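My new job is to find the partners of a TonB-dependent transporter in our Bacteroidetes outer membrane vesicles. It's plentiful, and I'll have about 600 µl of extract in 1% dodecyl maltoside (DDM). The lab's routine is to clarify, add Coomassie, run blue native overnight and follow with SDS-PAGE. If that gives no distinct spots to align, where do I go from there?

I could change the acrylamide gradient, but first I should ask what I'm loading. Nothing in this routine separates the protein from its former surroundings, provided those dissolve too. And when a sample brings its own interference, adjusting the separation may just move the blur around.

These vesicles contribute a lot of lipid, which will remain in my supernatant. Nobody has shown that it's the culprit, but it is the suspect when such extracts smear. I could end up reporting no stable partners for a transporter whose complex was there all along. Respinning or desalting is unlikely to help, since the lipid will be travelling in micelles.

So my next move would be an ultrafilter wash, which can resolve complexes hidden in these smears. I'll split the extract into three 200 µl portions and keep everything cold. One stays untreated. The other two each get 1.8 ml of native buffer with 0.5% DDM, and go back down to 200 µl on 100 kDa regenerated cellulose at about 3,000 × g. One of those gets a further round with 0.1% DDM. After remeasuring protein and adding dye, I'll compare equal loads, looking for the fewest washes that align the spots without producing new subcomplexes.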